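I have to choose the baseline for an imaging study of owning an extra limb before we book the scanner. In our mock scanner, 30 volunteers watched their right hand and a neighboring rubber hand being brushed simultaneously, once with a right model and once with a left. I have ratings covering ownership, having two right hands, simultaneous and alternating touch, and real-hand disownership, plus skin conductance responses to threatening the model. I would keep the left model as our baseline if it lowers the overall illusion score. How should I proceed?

Make the decision from ownership alone. When the real hand is visible, a wrong-sided model can lose ownership while touch is still felt on both hands about as strongly. An overall score dilutes that difference and can roughly halve your power, so you might reject a baseline that suits your question well.

1. Score model ownership, owning two hands, dual touch and real-hand disownership separately. Before looking, record that you expect the left model to lower ownership with little change in touch.

2. Choose a side-neutral ownership item as primary. People may deny having "two right hands" simply because the model is a left hand.

3. Calculate each volunteer's right-model minus left-model ownership difference, O. Test t = mean(O)/[SD(O)/√30] on 29 degrees of freedom.

4. Calculate the corresponding touch difference, T. High touch ratings with the left model neither show ownership nor disqualify it.

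5. Test O − T against zero to establish a dissociation. To describe the conditions as matched for touch, set an equivalence margin beforehand and check that the 90% confidence interval for mean T lies within it. Evidence for preserved touch is thin, and a small difference could affect your imaging contrast.

6. Compare simultaneous with alternating touch ratings to confirm that touch was felt on both hands at once. Check that the real hand remained owned too.

7. Compare threat responses between models as an independent ownership check. Expect a smaller effect that needs roughly 50 people, so a null result in your sample would be inconclusive.

Keep the left model if ownership falls clearly. If touch is also equivalent, your contrast varies ownership with felt touch approximately matched. If the ownership interval is wide, collect more behavioral data before booking. Size the behavioral checks for your subtlest control, probably this one, using dz = t/√n, and estimate imaging power separately.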